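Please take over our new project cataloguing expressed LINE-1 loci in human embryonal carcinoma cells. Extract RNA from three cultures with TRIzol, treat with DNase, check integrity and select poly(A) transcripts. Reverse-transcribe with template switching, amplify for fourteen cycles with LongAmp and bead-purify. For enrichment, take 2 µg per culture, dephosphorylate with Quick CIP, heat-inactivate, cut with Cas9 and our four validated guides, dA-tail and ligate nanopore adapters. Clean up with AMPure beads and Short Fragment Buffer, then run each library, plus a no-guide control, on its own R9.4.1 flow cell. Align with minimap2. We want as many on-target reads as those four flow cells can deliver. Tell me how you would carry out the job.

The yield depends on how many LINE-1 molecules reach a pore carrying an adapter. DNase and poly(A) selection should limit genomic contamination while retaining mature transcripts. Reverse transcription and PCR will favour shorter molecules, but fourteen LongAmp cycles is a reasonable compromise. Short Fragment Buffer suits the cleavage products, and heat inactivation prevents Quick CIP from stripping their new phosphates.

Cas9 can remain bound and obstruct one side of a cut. A short protease digestion should free those ends.

Still untested is the assumption that dephosphorylated background is harmless. This cDNA has roughly twenty times as many ends per microgram as long genomic DNA, and each keeps a 3′ hydroxyl that could be tailed and joined to the adapter's phosphorylated strand. Reasoning cannot say what that costs, but the few experimental data on cDNA suggest that adapters end up occupying over half the available pores without delivering inserts. They apparently follow the background through cleanup, so those ends need blocking.

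I would make two changes. Before dephosphorylation, treat each sample with terminal transferase and 0.1 mM ddGTP for two hours at 37 °C, then inactivate and purify. After cutting, digest Cas9 with thermolabile protease, inactivating it before dA-tailing. Then sequence as planned, confirming in the first 30 minutes that adapter occupancy is low.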